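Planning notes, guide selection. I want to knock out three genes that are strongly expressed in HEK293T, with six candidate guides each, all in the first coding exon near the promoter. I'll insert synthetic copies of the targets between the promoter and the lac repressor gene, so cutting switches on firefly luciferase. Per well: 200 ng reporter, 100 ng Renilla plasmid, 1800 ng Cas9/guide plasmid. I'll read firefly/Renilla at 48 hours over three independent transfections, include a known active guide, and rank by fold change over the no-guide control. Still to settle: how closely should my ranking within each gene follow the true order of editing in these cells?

Let's start with what the reporter leaves out, which is chromatin. A nucleosome covers about 147 bases and can slow Cas9 considerably, so a guide could excel on a plasmid and fail at a closed locus. To scramble our ranking, though, accessibility would have to differ among a gene's six sites by as much as guide activity does, often severalfold or more. Our sites sit close together, near strongly active promoters, in the same cell line. Transcription and remodelling repeatedly expose that DNA, so we expect an occasional displaced guide at most.

Next we can check whether anything runs out. Assuming plasmids of roughly 8 to 10 kb, we add about 2 × 10¹⁰ reporters and 2 × 10¹¹ Cas9 plasmids per well. Only a small fraction reaches nuclei, perhaps hundreds to thousands of reporters per cell, against about three chromosomal copies. Each Cas9 plasmid yields many proteins, so enzyme should be sufficient even with slow turnover. Cas9 takes hours to appear and existing repressor must then decay or dilute, but 48 hours allows roughly two divisions. Excellent guides may bunch at the top, which costs us little because any of them would do.

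We should also look at the inserts, since a target from a first coding exon could carry an ATG that diverts ribosomes from the repressor. That would raise baseline light and shrink fold change. If a gene's six targets share a reporter, the effect is common to all of them. With separate reporters, we can check the sequences, invert any affected target if that removes the ATG, and use each construct's own no-guide control.

So we should expect good, though imperfect, agreement within each gene, with strong and weak guides separating and near ties sometimes swapping. We can go ahead, take the best two per gene, and confirm frameshifts by sequencing when we make the knockouts.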